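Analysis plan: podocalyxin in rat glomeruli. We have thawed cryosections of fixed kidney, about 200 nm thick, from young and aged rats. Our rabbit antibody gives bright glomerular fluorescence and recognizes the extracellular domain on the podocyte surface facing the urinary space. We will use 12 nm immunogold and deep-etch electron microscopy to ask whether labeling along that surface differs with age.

Particle counts arise when gold conjugates reach and bind primary antibodies on the section. Inside dense matrix, such as the glomerular basement membrane, poor access can leave gold sparse despite bright fluorescence, which calls for an unconjugated bridging antibody between primary and gold. Our epitope faces the open urinary space, so no dense matrix stands in the way. We will therefore use the rabbit primary followed directly by gold anti-rabbit IgG, check background on no-primary sections, and compare particles per micrometer of apical membrane between ages, treating each rat as one replicate.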